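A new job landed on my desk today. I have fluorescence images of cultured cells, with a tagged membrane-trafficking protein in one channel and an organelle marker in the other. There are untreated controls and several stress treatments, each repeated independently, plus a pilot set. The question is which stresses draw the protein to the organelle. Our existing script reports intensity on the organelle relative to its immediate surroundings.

Protein carried on vesicles can accumulate next to an organelle while sharing almost no pixels with it. Our script would count that as background and might report depletion. Switching to an overlap coefficient could still miss it.

So I need intensity profiles across organelles first, for every treatment, since one stress may give rings and another puncta. If the peaks coincide throughout, overlap will do. If any are offset, I'll score proximity in all conditions.

That means median and top-hat filtering, thresholding both channels, and sliding a square window over the masks. With m organelle pixels, p protein pixels and u pixels in either, each window scores min(m/p, p/m) × (m + p)/(2u). I'll average the windows containing both channels and compare experiment means, having fixed the window size on the pilot controls.

The index has had little validation, so I'll vary the thresholds and check puncta-to-organelle distances against puncta shuffled within the same region, which also tests for crowding. Even a convincing rise won't prove contact.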